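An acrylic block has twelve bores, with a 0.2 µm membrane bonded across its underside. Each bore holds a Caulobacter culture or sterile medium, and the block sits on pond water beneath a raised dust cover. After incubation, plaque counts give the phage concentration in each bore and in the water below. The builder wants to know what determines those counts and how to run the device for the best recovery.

Begin with a bore without cells. Let V be its liquid volume, C its phage concentration, R the reservoir concentration, A the membrane area and P its permeability to phages. Diffusion at constant volume gives

dC/dt = (PA/V)(R − C).

For steady R and an initially phage-free bore,

C/R = 1 − exp(−PAt/V).

The ratio approaches one with no upward flow, so evaporative wicking is unnecessary. Susceptible hosts then multiply the arrivals, raising it well above one.

Now consider the assumption of constant volume:

dV/dt = inflow − evaporation − drainage.

Touching the reservoir does not guarantee that inflow balances losses. Under a raised cover, cultures can shrink, broth yields fall, and soft agar may yield nothing.

Therefore, press adhesive PCR film around every bore, without vents, and enclose the assembly in a Parafilm-wrapped tray. Film can oppose both losses, although which matters more is unsettled. Restricted air still permits enrichment, even on aerobes.

Verify this block with a known phage at 10^6 PFU/mL in the reservoir. Look for unchanged volumes, C/R near one without cells, and much larger ratios with them.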